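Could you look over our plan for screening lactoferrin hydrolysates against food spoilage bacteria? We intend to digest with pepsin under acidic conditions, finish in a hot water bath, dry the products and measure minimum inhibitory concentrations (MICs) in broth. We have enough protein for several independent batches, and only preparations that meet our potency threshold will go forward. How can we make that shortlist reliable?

Replace the hot bath with a pH stop, stirring in 1 M NaOH little by little until the reading settles at 8.0. This disables pepsin while avoiding heat, which can cut antibacterial potency by an order of magnitude or more. Although lactoferricin is heat-stable, other components responsible for activity may not be. The evidence is slim, so heat a portion of each batch instead and compare at equal pH and salt. A consistent MIC increase of fourfold or more points to damage. Exclude no candidate until you have tested it unheated.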